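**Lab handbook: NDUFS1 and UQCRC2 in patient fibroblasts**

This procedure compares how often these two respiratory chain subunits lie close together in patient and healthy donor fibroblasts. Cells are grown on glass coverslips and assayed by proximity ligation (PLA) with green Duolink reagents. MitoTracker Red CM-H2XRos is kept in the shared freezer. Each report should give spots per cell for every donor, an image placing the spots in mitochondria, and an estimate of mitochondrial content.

1. Keep MitoTracker off all counting coverslips and their negative controls, because loading it before fixation can reduce PLA spots.
2. Stain parallel coverslips alive (500 nM, 30 minutes) to supply location and mitochondrial content. If donors differ in membrane potential, measure content by immunofluorescence, because dye uptake will vary.
3. Fix and assay both sets together so that they remain comparable.
4. Report spots per nucleus from dye-free cells only. The loss is poorly characterized and has no correction factor, although imaging both sets identically lets you check it.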